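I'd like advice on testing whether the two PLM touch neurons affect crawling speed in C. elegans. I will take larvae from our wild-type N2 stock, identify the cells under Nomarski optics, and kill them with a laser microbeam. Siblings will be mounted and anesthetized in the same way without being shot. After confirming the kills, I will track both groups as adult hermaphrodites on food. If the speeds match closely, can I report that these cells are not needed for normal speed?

Yes, and your mock-operated siblings are the right comparison.

A match between ablated and control worms misleads when the controls are already impaired. That is a concern with miniSOG, since worms expressing it in touch neurons can crawl poorly in the dark. The observation rests on one strain and differs between labs, which is why people using such lines should check their dark carriers against transgene-free siblings and wild type.

Your animals come straight from wild-type stock. They have no photosensitizer to disturb the neurons or react to stray light, no array or marker, and no transgenic strain background. Your controls are therefore ordinary wild-type worms that have been through the same mounting and anesthesia as the operated ones.

Carry out the surgery and confirm the kills as you describe. Record both groups on food at the same age, and estimate the speed difference with its confidence interval. If that interval sits tightly around zero, report that the PLM pair is dispensable for normal crawling speed under your conditions.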